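A receptor inside a muscle cell is beyond the reach of an external ligand, yet it still appears on a whole-cell blot. When loss of a matrix protein shrinks the surface pool, phosphorylation per total receptor can look normal despite stronger activation per surface receptor.

During alternating current stimulation of the cerebellum, a thalamic neuron may fire at two opposite points in each cycle. Averaging those phases cancels them, and the cell scores as unresponsive. Both measurements lose information by merging unlike groups.

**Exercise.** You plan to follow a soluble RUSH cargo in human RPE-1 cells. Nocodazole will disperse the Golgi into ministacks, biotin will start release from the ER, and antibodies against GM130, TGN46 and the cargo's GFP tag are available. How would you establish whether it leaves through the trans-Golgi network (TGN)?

**Solution.** Molecules set off at different times, so any single summary may blend leaders with stragglers. Cis and TGN pools correspond to the two firing phases, except that their average looks like a real location, the trans-Golgi, and falsely suggests bypass.

In HeLa cells, such a plateau at 25–40 minutes can hide TGN cargo. Findings vary between laboratories, and in RPE-1 cells it is a suspicion to test.

Image for at least 60 minutes, until the ER empties, looking for arrival at TGN46. During any plateau, count immunogold by compartment in electron micrographs of more than 15 stacks. Add a cleavage site for the mainly TGN-resident protease furin, and blot lysate and medium. Accept TGN passage if late overlap and TGN gold accompany exclusively cleaved secreted cargo.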